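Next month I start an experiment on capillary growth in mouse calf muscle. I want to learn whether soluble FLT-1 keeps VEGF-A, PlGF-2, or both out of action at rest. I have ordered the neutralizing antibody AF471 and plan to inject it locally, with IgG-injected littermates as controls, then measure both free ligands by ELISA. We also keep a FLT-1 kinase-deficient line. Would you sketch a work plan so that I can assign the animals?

Start at the bench before assigning any mice. AF471 can strip mouse VEGF-A from recombinant FLT-1 while leaving PlGF-2 bound, although their sites overlap. Since a free ligand rises by approximately its bound pool times the fraction displaced, disregarding turnover, your design could miss PlGF-2 entirely. This behavior is known only for immobilized receptor-Fc under one set of conditions, and its extent in muscle is unknown.

Your first and most important job is to see what your antibody removes.

1. Coat a plate with FLT-1 and block it. Prebind each ligand in its own wells, trying 2 ng/ml for two hours at room temperature. Starting with antibody would tell you only about prevention of binding.
2. Leave the wells for about six hours in ligand alone, ligand plus control IgG, or ligand plus AF471. Fix the ligand concentration and vary the antibody around its anticipated level in muscle.
3. Wash, and probe with biotinylated anti-ligand antibody and streptavidin-HRP. Bound ligand must read well above background without saturating.
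4. Subtract the blanks and estimate displacement as 1 − (AF471 signal / control IgG signal).

Your second job is to qualify the ELISAs, which is a separate question from displacement. Adding AF471 must leave the standard curves intact. Adding surplus receptor should nearly abolish the signal, as the unbound fraction is about Kd / (Kd + R), where R is receptor sites in molar units.

In the mice, a rise in a displaceable ligand will point to sequestration without telling you the pool size. No rise in a displaceable ligand could mean a small pool or swift clearance. No rise in a resistant ligand will leave your question open.

If PlGF-2 resists, budget animals for a validated displacer, direct complex measurements, or knockdown aimed at the soluble isoform's unique region. I favor knockdown, because it needs no displacement check and distinguishes soluble from membrane FLT-1. Your kinase-deficient line controls for receptor signaling, but its FLT-1 still captures ligand.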